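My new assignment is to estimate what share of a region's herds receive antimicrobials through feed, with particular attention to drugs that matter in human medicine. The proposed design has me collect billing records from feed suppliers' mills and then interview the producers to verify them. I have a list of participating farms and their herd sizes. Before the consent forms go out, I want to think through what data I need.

These records come about in different ways. An invoice exists when a mill sells something, and an interview answer exists when a producer remembers a treatment and considers it medicated feed. A premix bought from a veterinarian during a brief outbreak may generate neither. Even perfect agreement would therefore give me only a minimum.

My consent form must cover prescriptions and sales at all the practices each farm uses, including handwritten and carried-over prescriptions. I will also add a question about veterinary products mixed into feed or milk. I will sort prescriptions into those filled by a mill, those filled by a practice and those never filled, then look for deliveries with no prescription. A herd counts if any source shows purchase or use, and unfilled prescriptions stay separate.

I expect little change in total use, which ionophores dominate. For medically important drugs, the original design could miss something like half the herds. That figure is poorly established, so I will calculate my count with and without the veterinary records to see.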